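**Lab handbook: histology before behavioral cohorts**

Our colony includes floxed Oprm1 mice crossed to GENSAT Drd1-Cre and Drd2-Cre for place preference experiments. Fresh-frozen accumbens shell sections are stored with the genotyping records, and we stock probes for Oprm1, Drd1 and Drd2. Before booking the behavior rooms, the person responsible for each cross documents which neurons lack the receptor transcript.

1. Hybridize conditional, Cre-negative and, if obtainable, germline-null sections in one batch with all three probes. Never treat a mutant's D2 neurons as normal, because Drd1-Cre can deplete the target in most of them. This warning rests on mRNA from one gene, so test every cross.

2. Look up the probe coordinates and run RT-PCR across the deletion. A probe overlapping retained exons can detect shortened transcripts.

3. Fix intensity and dot-count cutoffs on the Cre-negative and null sections, then score blind. Accepting single dots can make about one null cell in five positive.

4. Convert each cell type's positive fractions to retention: (conditional − null) / (Cre-negative − null). This keeps background from passing as surviving expression. A selective cross gives nearly 0% in targeted neurons and nearly 100% in the others.

5. If both types are depleted, do not assign the behavior to D1 neurons alone. Normal behavior in the Drd2-Cre cross still allows that combined loss is required. Test this with an adult D1-restricted deletion, validated by the same steps.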